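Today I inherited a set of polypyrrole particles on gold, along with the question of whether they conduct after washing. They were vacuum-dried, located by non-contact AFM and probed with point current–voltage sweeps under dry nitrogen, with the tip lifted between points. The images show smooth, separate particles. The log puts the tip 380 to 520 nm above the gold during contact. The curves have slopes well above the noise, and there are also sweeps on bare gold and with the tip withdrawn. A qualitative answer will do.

Could this current be reaching the gold without the particle carrying it? That is a real concern when the tip sits within about 20 nm of a conductive substrate, where leakage can make an insulator look conductive. At those heights I would need insulating and conducting reference particles to establish a cutoff.

My smallest gap, though, is 380 nm. It comes from the tip position during contact, so it already allows for any squashing of the polymer. Labs disagree about how far leakage reaches, which makes it worth checking on one's own instrument for thin samples, but I am nearly twenty times above the upper figure. I can read these curves in the ordinary way, without a reference height series.

1. I will match each sweep to its image and its logged height, h = z(tip in contact) − z(substrate), so that every curve belongs to an identified particle.
2. I will use the withdrawn-tip sweeps to estimate the noise and any current offset.
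3. I will use the bare gold sweeps to confirm that the tip was working and to see the highest conductance the setup can register. Any particle reading at that ceiling gets marked as limited by the instrument.
4. I will fit G = dI/dV over a narrow window around zero bias, keeping that window the same for every curve.
5. I will summarise the slopes particle by particle, giving their spread and how many clearly exceed the noise.

Provided the fits bear out the raw curves, my answer will be that the washed particles conduct under dry conditions. I will quote the contact heights beside that statement. The slopes include contact resistance, so I will not present them as an absolute conductivity, and they do not tell me what carries the charge. The data already in hand are enough for the question I was asked.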